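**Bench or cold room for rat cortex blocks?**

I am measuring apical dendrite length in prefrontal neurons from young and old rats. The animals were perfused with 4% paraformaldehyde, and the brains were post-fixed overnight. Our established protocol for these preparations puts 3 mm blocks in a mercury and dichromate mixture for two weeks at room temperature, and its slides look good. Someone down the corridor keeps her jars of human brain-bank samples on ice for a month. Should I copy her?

**Best answer:** No, leave yours on the bench.

Ice makes sense for human brain that was frozen without fixation. Once thawed, it starts digesting itself, and in warm Golgi-Cox solution the damage probably outruns the stain. Holding it near 0 °C for about 30 days reveals many more neurons and spines, at the price of somewhat shorter visible dendrites.

Your rats were perfused with paraformaldehyde, so that digestion was stopped before staining began. There is no established gain from cooling fixed tissue. You would slow impregnation and could lose distal filling, which is just what a length measurement needs.

I would proceed as follows.

1. Cut the 3 mm blocks at the same anatomical level in every rat, and rinse them as your protocol specifies.
2. Make up your normal solution. A standard mixture contains 1% each of mercuric chloride, potassium dichromate and potassium chromate. Use a fume hood and gloves, and collect the hazardous waste.
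3. Incubate in sealed jars in darkness at room temperature for your two weeks, keeping your regular solution changes. Process both ages together.
4. Transfer the blocks to 30% sucrose for about three days.
5. Section at your established thickness, then develop, dehydrate and mount in the usual way.
6. Inspect a spare section for continuous branches and filled tips. Cell bodies appear early, so their presence alone does not show that staining is complete.
7. Trace coded slides, choosing cells from the same layer and depth. Leave out vessels and neurons whose apical dendrites were cut off by the knife.
8. Average the lengths within each rat before comparing ages.

Fixation can itself affect Golgi staining quality, but your protocol already works on these preparations. Revisit the temperature if you are ever sent unfixed brains from a freezer.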